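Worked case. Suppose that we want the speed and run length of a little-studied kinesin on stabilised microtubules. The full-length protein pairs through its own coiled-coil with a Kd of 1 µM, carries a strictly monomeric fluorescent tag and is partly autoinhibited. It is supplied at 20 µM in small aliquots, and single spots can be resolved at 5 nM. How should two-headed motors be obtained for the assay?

Artificial pairing through the fluorophore is the customary concern, but a strictly monomeric tag disposes of it. More consequential is the four-thousandfold gap between the concentration at which the material is kept and that at which it is watched. After such a jump, an assembly decays towards its new equilibrium on a timescale set by its off-rate. Because Kd is only a ratio of rates, equally weak complexes can have very different lifetimes.

Here about 85% of chains are paired in the aliquot, against 1% at equilibrium in the chamber. A newly loaded sample could lie anywhere between. Taking the lower figure, or defending it with a generic on-rate, risks abandoning a usable native motor for an engineered one that moves differently.

Full-length myosin X is the precedent. Despite autoinhibition and a Kd near 0.6 µM, it provides enough active dimers for single-molecule work when diluted from about 10 µM immediately before loading, with no cargo or forced dimerization. Slow dissociation is the probable reason. Whether this kinesin behaves likewise is unknown, and the approach will fail if its dimers separate faster than a chamber can be filled.

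The native protein should therefore be tried first. Keep it at 20 µM while the microtubules are attached and brought into focus. Dilute to 5 nM, load immediately, and repeat from the stock for each chamber. Using unbleached fields, plot runs per microtubule length per minute against time since dilution, and include a sample left diluted before loading. Fewer runs in that sample would support carryover, and the plot would define the period in which to collect speeds and run lengths.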